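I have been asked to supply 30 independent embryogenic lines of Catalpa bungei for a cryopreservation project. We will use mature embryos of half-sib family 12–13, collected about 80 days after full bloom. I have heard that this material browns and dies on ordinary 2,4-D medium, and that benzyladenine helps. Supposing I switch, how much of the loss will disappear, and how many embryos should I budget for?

The request is for embryogenic lines, which lie two transfers beyond the step that benzyladenine (BA) rescues. On 2,4-D with little cytokinin, I would get only doomed brown callus. Replacing the whole recipe gives green callus on just over half the explants, probably because cytokinin then dominates. Most of those will still never become lines.

I will induce on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA). Lighting is unsettled, but 16-hour days are my best bet.

Green, compact pieces then go to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, where nearly half should turn yellow-green. Those return to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Roughly one in seven should convert within about six weeks.

Multiplying these fractions suggests three or four embryogenic calli per hundred explants, so 30 lines would take around 900, assuming the rates carry through. I will request 1,200 embryos, since independent lines must come from different seeds.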